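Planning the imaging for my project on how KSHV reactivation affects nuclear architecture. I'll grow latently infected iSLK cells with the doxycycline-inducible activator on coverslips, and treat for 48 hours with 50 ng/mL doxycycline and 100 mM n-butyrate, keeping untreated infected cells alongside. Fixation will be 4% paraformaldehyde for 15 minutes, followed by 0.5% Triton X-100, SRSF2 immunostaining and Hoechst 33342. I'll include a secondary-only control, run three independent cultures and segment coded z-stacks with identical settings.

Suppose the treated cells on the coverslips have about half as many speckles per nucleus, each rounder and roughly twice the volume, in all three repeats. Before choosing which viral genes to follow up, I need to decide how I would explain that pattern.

The obvious reading is that reactivation merges speckles, since half as many at twice the volume leaves the total unchanged. But could the drugs do this alone? Doxycycline at 50 ng/mL is unlikely to. Butyrate is another matter: 100 mM is roughly a hundred times the usual dose and, as the sodium salt, adds about 200 mOsm. Over 48 hours I should expect extensive histone hyperacetylation, disrupted transcription and considerable cell death. Fewer, larger, rounder speckles are a classic response to reduced transcription. My untreated cells share none of this exposure, and three repeats would simply reproduce it.

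I'll check whether I meant 1 mM, then give uninfected iSLK cells the same treatment, which also controls for the induced activator. I'll add single-drug conditions, check viability and co-stain for a lytic protein such as ORF59, comparing positive and negative nuclei on each coverslip.

As designed, the pattern cannot be attributed to reactivation, and butyrate stress could explain all of it. Choosing viral genes must wait until the change exceeds that in treated uninfected cells.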